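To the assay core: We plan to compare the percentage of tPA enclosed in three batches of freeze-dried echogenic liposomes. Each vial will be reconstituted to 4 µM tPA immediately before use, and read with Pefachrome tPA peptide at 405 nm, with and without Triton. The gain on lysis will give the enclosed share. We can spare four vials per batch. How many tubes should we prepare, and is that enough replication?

Reply: The usual concern would be leakage while the suspensions wait, but reconstituting just before use takes care of that.

Before counting replicates, I would ask whether the state you treat as inactive really contributes nothing. Things that are switched off often keep working at a level that matters. In the water mould Phytophthora, a partly silenced resistance gene still lets cells grow on the drug, and they get mistaken for new transformants.

Your equivalent is the enzyme in the intact liposomes. In this material, enclosed tPA can cleave small peptides even though proteins cannot reach it. Your subtraction would assign it to the outside, and all three batches could look nearly empty however many vials you used.

Four vials per batch is a reasonable start, but allow four tubes each, making 48, plus a set for free tPA. They receive buffer (A), the protein inhibitor PAI-1 (B), Triton (C), or both (D). Give 0.5% Triton five minutes at room temperature, then a two- to fourfold molar excess of active PAI-1 another five, before diluting for assay.

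Please don't reject B as a failed control when it turns yellow. Provided that D falls well below it and free tPA is almost fully inhibited, 100 × B/A is your enclosed percentage. Results vary between labs, so run one vial first and compare C with A, correcting for Triton's effect on free tPA. If C is clearly higher, use 100 × [1 − (A − B)/C] with the corrected C.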